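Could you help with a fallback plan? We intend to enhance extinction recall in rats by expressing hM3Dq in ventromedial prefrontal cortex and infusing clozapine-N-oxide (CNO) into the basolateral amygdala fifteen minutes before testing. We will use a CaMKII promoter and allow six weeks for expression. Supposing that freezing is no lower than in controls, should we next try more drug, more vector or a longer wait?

All three options turn up a manipulation whose direction you have inferred from a different cellular site. Receptors can have one effect where spikes begin and another where transmitter leaves. When the sign is uncertain, a stronger treatment may just carry you further the wrong way.

Your expectation comes from hM3Dq exciting cell bodies, but your cannulas sit over terminals. You might escalate through several cohorts, and finally decide that this pathway can't improve recall, without ever having strengthened it.

Terminal hM3Dq can actually depress this connection, by around a third in slices. The observation is slim and unexplained, other groups get mixed results, and its relevance to behavior is unknown. Your next experiment should therefore measure transmission, ideally before the first cohort.

Express channelrhodopsin with and without hM3Dq for six weeks, and cut amygdala slices that exclude the source neurons. Hold cells at −70 mV in picrotoxin, and evoke currents near 100 pA with two light pulses 50 ms apart every 30 seconds. After five steady minutes, wash in 10 μM CNO and average the last five minutes. A smaller first response with a larger second-to-first ratio suggests reduced release. Neither should change without the receptor.

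If the currents grow, adjusting the dose is reasonable. If they shrink or stay flat, consider optogenetic terminal stimulation or exciting retrogradely targeted cell bodies, and validate whichever you choose.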